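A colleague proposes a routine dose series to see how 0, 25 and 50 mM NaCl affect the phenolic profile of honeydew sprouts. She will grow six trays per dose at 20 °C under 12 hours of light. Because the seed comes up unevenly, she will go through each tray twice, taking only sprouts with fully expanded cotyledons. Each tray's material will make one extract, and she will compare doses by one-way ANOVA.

The replication is sound, but the two passes should not share an extract. Matching cotyledon stage leaves a large chemical difference in place. Melon sprouts that get there a week later have, on average, about quadruple the hydroxycinnamic acids and one fourth the hydroxybenzoic acids. Mild salt generally does less than that.

Salt can also push more sprouts into the second pass, so her ANOVA could find a dose effect that reflects only the mixture. Equally, a real rise in one cohort could be diluted by the other.

She should begin with harvests on days 6 and 14 for controls, 7 and 15 for 25 mM, and 7 and 16 for 50 mM. Each needs its own count, weight and extract. The analysis should include dose, cohort and dose by cohort, and recognize that two extracts come from each tray.

A direct comparison of this design with pooling is still lacking. Given the size of the gap, I recommend going ahead with 36 extracts instead of 18, testing doses within cohorts and reporting each cohort's share and harvest day.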